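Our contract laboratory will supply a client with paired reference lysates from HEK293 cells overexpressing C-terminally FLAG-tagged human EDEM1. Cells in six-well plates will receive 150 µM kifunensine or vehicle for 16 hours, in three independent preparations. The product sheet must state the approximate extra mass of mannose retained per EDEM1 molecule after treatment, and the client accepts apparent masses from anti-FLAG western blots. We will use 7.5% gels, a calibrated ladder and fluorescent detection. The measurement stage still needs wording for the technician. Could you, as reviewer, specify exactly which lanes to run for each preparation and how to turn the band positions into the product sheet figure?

Our blot records how far FLAG-bearing protein migrates, while the sheet will attribute a mass difference to mannose. Kifunensine blocks class I mannosidases, so treated EDEM1 should keep residues otherwise trimmed away. At 162 Da each, one to three extra residues on roughly five glycans would give about 1 to 2.5 kDa. That is small but plausibly measurable on these gels, and the client has accepted that the mass is apparent.

The weaker link is assuming that the protein underneath is identical in both lanes. EDEM1 can exist with or without its signal sequence cleaved, and a C-terminal tag sees both forms. Kifunensine also slows glycoprotein disposal, so over 16 hours it could change which forms accumulate. We do not know that it will, but a change in processing could move the band as much as the mannose does. Three preparations would simply reproduce that error.

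Removing the N-glycans from both samples separates these contributions. Any gap surviving PNGase F is not N-linked mannose and can be subtracted, whereas digesting just one sample would assume the answer. The small mobility effect of converting asparagine to aspartate should cancel between arms.

We might also worry about glycan number or complex sugars. Kifunensine does not directly block glycan transfer, and cellular EDEM1 largely carries high-mannose chains, so neither justifies more lanes for an approximate figure.

For each preparation, run four adjacent, equally loaded lanes between ladders: vehicle mock-digested, kifunensine mock-digested, vehicle plus PNGase F, and kifunensine plus PNGase F. Convert intensity-weighted band centres using log mass against migration. Subtract the digested kifunensine-minus-vehicle difference from the mock-digested difference. Report the three preparations' mean and standard deviation as apparent extra mannose mass in kDa. We can be reasonably confident in that attribution, though precision will be modest.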